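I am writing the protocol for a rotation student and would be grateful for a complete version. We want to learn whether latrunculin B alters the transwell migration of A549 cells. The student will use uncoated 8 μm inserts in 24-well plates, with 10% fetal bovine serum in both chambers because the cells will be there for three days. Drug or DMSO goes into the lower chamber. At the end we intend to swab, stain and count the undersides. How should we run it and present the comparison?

The most important addition is to count the floor of each lower well. With serum in both chambers for this long, A549 cells cross the membrane and drop off. Latrunculin B in the lower chamber raises the number of carcinoma cells on the floor, and it can do that while the underside count stays flat. With the inserts alone, your student could report no effect from a drug that has a clear one.

1. Seed equal numbers of cells in all inserts, and match the serum and DMSO concentrations between groups. Label the lower wells so that each can be paired with its insert.
2. At 72 hours, move the inserts to a separate plate for processing. Write "keep the original plate" prominently in the protocol.
3. Look at the control and treated lower wells under the microscope, noting settled and floating cells. The floating ones will be absent from the fixed count.
4. Swab the upper faces of the membranes, then fix, stain and count the undersides as usual.
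5. Remove the medium from the original wells and fix their floors with 70% ethanol.
6. Wash twice with PBS.
7. Count eight random fields per floor at 100×, and calculate the mean for each well.
8. Carry out three independent experiments.

If the floor count rises and the underside does not, write that the drug increases the number of cells reaching or accumulating on the floor. Actin disruption weakens the anchoring provided by focal adhesions, so more crossed cells fall. However, a treatment may also increase crossing, or survival and growth on the floor, and this count alone cannot assign the rise to anchoring. It finds the missed cells in any of those cases.

Have the student present two adjacent panels, underside and floor, each comparing DMSO with latrunculin B, and draw the conclusion from both.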